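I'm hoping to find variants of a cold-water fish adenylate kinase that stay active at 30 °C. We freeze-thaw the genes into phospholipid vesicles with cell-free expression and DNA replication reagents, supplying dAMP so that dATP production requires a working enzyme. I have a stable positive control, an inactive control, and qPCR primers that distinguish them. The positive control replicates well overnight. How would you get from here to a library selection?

Rebuild the membrane with 30 mol% cholesterol, then test whether working vesicles feed inactive ones. Charge does not guarantee that nucleotides stay where they are made, so an unstable variant could replicate on its neighbors' output even with a vesicle to itself. Cholesterol slows escape by packing the bilayer more tightly.

Use DOPC, DOPE, DOPG, cardiolipin and cholesterol at 35, 25.2, 8.4, 1.4 and 30 mol%. Load your controls into separate batches, since pooling the DNA would confuse shared product with shared compartments. After the last thaw, set up each batch alone and a 1:1 mixture, all with external DNase.

Calculate each template's amplification as E^(Ct_start − Ct_end), where E is the per-cycle factor. Inactive DNA gaining more in company than alone signals cross-feeding. Active amplification divided by inactive amplification in the mixture gives enrichment.

Expect only partial protection, and treat 30% as provisional for your kinase. Run replicates with and without cholesterol, and keep whichever enriches best while yielding enough active DNA. Confirm with premixed templates before loading the library.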